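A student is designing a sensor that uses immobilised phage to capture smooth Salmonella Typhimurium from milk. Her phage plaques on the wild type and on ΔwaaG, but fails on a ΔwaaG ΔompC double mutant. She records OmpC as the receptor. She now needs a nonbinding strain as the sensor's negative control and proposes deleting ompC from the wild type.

**1. Why might her proposed control still bind?**

She showed that OmpC matters only in ΔwaaG, which has lost O-antigen as well as outer core sugars. That loss can make OmpC reachable. On smooth cells the phage might depend entirely on a core sugar, and deleting ompC would then change nothing.

**2. What should she test before choosing?**

Above all, she needs ΔwaaB, which lacks the branch galactose yet retains O-antigen, with its ladder verified by silver staining. She should compare it, its complement and smooth ΔompC with wild type, and compare ΔwaaG with the rough, complete-core strain ΔwaaL. For each, she calculates mutant titre divided by reference titre. Because capture depends on binding, she also measures adsorption even on strains that plaque, as 1 − (supernatant titre / cell-free control titre), starting at 0.01 phage per cell for 20 minutes.

**3. Which outcome would change her choice?**

If ΔwaaB neither binds phage nor supports plaques, and complementation restores both, it is a suitable control. If it behaves like wild type, only that galactose is excluded, and other core sugars remain possible requirements.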